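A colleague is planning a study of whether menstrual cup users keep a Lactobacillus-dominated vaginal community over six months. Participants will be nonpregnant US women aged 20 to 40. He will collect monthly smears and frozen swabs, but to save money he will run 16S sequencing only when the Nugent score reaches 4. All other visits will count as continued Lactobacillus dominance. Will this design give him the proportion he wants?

This design can miss the very change he is looking for. Communities dominated by Enterococcus or Staphylococcus often score 0–3, although the scoring rules suggest an intermediate result when lactobacilli are absent. A woman could shift to either community without ever triggering sequencing, and he would count her as stable.

He should sequence the low-scoring visits too. He can then flag profiles with little Lactobacillus, Gardnerella or BVAB1, and use VALENCIA to separate their subtypes, including C2 for Enterococcus and C4 for Staphylococcus. For each of those two, he should tabulate scores of 0–3, 4–6 and 7–10, using one visit per woman and a reader who has not seen the profiles. That will show how they score in his laboratory.

A minority of lactobacilli might be pulling the scores down, or sequencing might exaggerate the cocci, but in either case the smear cannot tell him what the profile will show. I recommend defining dominance from sequencing at every visit, and collecting swabs every other month if the budget requires it.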